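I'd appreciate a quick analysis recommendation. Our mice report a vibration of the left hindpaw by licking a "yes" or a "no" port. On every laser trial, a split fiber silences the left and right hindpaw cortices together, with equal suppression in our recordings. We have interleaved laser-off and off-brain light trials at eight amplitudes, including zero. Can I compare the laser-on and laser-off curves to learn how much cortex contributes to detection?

Yes, go ahead. That comparison can mislead when only one hemisphere is silenced, which may favor "no" if it is contralateral to the stimulus and "yes" if ipsilateral. Your split fiber suppresses both equally, so that source of imbalance is absent.

Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) for each mouse and condition. Report the laser-induced change in b1, with an interval across mice, as the sensory effect. Reports on silencing and bias vary between labs, so inspect b0 and false alarms too, as you normally would. You need no additional silencing conditions.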